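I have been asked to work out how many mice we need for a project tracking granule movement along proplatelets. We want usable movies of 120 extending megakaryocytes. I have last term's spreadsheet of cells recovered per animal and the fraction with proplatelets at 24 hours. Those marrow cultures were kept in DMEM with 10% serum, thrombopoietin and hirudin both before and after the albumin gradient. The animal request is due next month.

I should pilot serum-free plating before fixing the animal number. The spreadsheet reflects cells left in serum, so extrapolating from it may overstate how many mice we need. Proplatelets form nearly always in G1, and starvation seems to stall mature cells at that point.

I will still allow three to four days in complete medium for polyploidization. Directly after the gradient, I will wash gently and put the cells into warm DMEM with no serum. Our marrow cells should then manage without their usual hirudin.

Because other groups' results are inconsistent, half of each of three independent preparations will stay in complete medium, with thrombopoietin matched. After 24 hours I will count living cells with beaded extensions. A better percentage alone could just mean that round cells died.

The request then follows from mice = 120 / (megakaryocytes plated per mouse × proplatelet-bearing cells per cell plated × fraction giving usable movies), rounded up and allowing enough animals for biological replication.

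Starvation makes tips smaller and more plentiful, so I will also budget for a serum group to check whether granule movement differs.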